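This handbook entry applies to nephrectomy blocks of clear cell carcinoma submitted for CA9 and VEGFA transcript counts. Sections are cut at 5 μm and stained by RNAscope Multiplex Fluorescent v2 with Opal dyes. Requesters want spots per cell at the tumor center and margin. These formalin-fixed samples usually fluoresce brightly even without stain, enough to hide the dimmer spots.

1. Pretreat, hybridize and complete AMP1–3 before any photobleaching. Bleaching ahead of the probes weakens staining, presumably through RNA damage.
2. Rinse in PBS, then bleach on a white lightbox for 30 minutes in fresh PBS containing 4.5% hydrogen peroxide and 24 mM NaOH. Assembled amplification trees tolerate this, and no dye is present yet.
3. Wash well in sterile deionized water, then wash buffer, to protect HRP. Only now develop the channels.
4. Validate beforehand with PPIB on bleached and unbleached neighboring sections, since support for this order is qualitative. Shorten the bleach if counts drop.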